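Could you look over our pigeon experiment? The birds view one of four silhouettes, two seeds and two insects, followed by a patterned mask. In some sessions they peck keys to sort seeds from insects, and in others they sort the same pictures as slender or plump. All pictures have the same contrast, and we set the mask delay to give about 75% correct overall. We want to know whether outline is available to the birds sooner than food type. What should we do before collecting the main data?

Measure and equalise detection of each silhouette first. Train a present/absent response, make half the trials blank, and use your mask at intermediate delays. For each bird and picture, calculate d′ = z(hit rate) − z(false-alarm rate). Adjust individual contrasts until these are similar, retest, and use those contrasts in both tasks. If the mask hides both slender pictures best, a bird can earn food by pecking "slender" whenever it sees nothing. That boosts outline accuracy without helping the seed/insect task, and your overall 75% cannot reveal it.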